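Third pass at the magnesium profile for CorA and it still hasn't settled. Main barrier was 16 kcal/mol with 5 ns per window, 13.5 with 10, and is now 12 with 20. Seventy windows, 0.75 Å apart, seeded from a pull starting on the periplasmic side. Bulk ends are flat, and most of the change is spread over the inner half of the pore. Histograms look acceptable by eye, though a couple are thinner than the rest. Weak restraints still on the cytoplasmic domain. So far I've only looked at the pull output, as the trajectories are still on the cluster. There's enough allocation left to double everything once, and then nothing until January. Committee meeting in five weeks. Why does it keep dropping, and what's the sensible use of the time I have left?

Most likely the pore is still relaxing from the pull, which can leave displaced side chains and poor hydration. Treat 12 kcal/mol as unconverged, and don't double everything yet.

This week, recompute the profile in separate 5 ns blocks. If the late blocks agree, you mainly need to discard more equilibration. On the cluster, check the inner windows for pore water, radius, cytoplasmic domain drift and magnesium coordination. First-shell waters exchange over microseconds, so doubling won't reliably repair a shell damaged by pulling. Look too for rare side-chain flips, which can reshape the pore even where only the residue's backbone lines it. If one tracks the drift, profile that stretch with each rotamer restrained separately.

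Spend about half the allocation reseeding the inner windows with hexahydrated magnesium in equilibrated, hydrated snapshots, keeping the existing restraints unchanged and filling any overlap gaps. Use the rest where the two sets disagree, stopping by week four. If they still differ, show the committee both as a provisional range.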